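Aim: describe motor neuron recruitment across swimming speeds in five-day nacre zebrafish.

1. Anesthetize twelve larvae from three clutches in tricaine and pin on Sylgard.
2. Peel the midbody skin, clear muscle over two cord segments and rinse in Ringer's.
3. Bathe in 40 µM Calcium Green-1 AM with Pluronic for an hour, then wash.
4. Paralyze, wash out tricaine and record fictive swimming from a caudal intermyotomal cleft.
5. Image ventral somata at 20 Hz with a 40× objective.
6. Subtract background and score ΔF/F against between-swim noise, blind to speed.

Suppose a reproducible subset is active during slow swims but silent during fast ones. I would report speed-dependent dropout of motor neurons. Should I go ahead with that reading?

Calcium Green reports calcium changes in any cell that takes up and cleaves the AM ester. Bath loading of exposed cord therefore labels interneurons as well as motor neurons, and ventral position does not reliably separate them. The cleft recording establishes swim timing and frequency, but it does not identify the imaged cells.

Several effects could make an active cell seem silent. Movement is unlikely to do so after paralysis, and residual tricaine should depress activity broadly. Imaging at 20 Hz cannot resolve individual swim cycles, but calcium transients last long enough to register bouts. Dye saturation would leave fluorescence high during fast swims rather than at baseline. Sparse firing could escape detection, so silence means no detectable response, although clear slow-swim signals show that these cells are loaded and responsive.

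Cell identity is the more serious problem. Suppose motor neurons never dropped out, and faster swimming simply added more of them. Premotor interneurons that serve slow swimming and are inhibited as frequency rises could still supply a reproducible subset with exactly the proposed pattern. Their somata can overlap in size and position with small motor neurons. Consistency across clutches and blind scoring would not distinguish these explanations, because the activity would be real but assigned to the wrong cell type.

The motor neuron reading should therefore wait for one change: identify the imaged cells independently, for example by repeating the experiment with a red motor neuron reporter and counting only labelled cells whose axons leave the cord. Dropout in those cells would support the claim. Until then, the result supports only speed-dependent loss of calcium responses in unidentified ventral spinal cells. It is nearly certain that this loading cannot establish identity, and the risk that interneurons explain the pattern is substantial.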